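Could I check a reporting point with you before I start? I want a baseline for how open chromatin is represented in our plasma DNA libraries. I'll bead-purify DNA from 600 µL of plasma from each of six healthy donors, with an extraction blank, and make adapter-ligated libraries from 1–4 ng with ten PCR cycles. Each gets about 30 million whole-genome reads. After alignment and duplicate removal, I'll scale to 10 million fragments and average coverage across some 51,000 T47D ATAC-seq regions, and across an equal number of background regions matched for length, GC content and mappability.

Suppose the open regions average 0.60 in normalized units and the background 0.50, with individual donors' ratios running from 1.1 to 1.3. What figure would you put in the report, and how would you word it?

The units make sense: 10 million fragments of roughly 167 bp give about 0.5-fold genome coverage, close to your background. The direction deserves some thought, though, because nucleosome-free DNA is poorly protected in plasma, and active sites often show a central dip.

I first wondered whether the preparation could create the excess. Beads and ligation clean-ups lose very short fragments, end repair alters ragged ends, and ligation misses single-stranded DNA, while PCR favours some base compositions. GC bias could reach 20% in an unmatched comparison, but you have matched for it and use only ten cycles. Losing short fragments should, if anything, reduce open-region coverage. These steps also help define the libraries you want to describe, so they would only undermine a claim about native plasma.

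The collection tube and any delay before spinning could add leukocyte DNA. However, that is mostly long, enters an unsheared library poorly, and would tend to pull the ratio towards one. It is an unlikely source of enrichment in all six donors.

The other risk lies in the label. Healthy plasma DNA comes mainly from blood cells, whereas T47D is a breast cancer line. Many of these regions will be closed in the contributing cells, and shared ones can include well-protected flanking nucleosomes. A modest excess is therefore possible, but it would not demonstrate accessibility or a breast origin.

I would report 1.2-fold, worded like this: "In plasma DNA libraries from six healthy donors, mean normalized coverage across approximately 51,000 T47D ATAC-seq regions was 1.2 times that across background regions matched for length, GC content and mappability (0.60 versus 0.50; individual donor ratios 1.1–1.3)." That 20% excess is a sound baseline for this region set and library protocol.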